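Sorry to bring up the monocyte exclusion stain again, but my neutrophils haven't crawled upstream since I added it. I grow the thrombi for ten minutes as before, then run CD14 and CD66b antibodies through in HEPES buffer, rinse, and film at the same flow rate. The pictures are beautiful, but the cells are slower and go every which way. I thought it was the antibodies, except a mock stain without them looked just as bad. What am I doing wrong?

My best bet is the switch from blood to buffer, and your mock stain points the same way. Formed thrombi aren't enough: without flowing blood, neutrophils slow and lose direction, probably because the chemoattractant gradient fades once fresh platelets stop arriving.

Add the antibodies directly to the blood about ten minutes before perfusion, then film in whole blood at about 100 s⁻¹ without rinsing or stopping flow. If you currently film in buffer, its lower viscosity also cuts shear stress roughly three to fourfold at the same flow rate.

With one donor, compare uninterrupted stained blood, your mock stain, and the mock followed by blood again. Recovery would implicate missing blood components or shear.

If you need a rinse, film first, stain afterwards and exclude monocyte tracks retrospectively. Keep that buffer at 37°C with 1 to 2 mM calcium, 1 mM magnesium and 0.5% albumin, but don't count on it, or plasma alone, to preserve upstream crawling.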